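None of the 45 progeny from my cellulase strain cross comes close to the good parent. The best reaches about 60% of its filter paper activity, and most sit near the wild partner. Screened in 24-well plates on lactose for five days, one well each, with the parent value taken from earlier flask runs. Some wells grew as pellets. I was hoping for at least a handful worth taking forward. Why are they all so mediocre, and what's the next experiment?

You can't yet say they are mediocre, because you compared single wells with flasks. The good parent might itself reach only 60% in a plate. There are three likely contributors:

1. Plate conditions are limiting production. Poorer aeration, pH drift and pellets can all lower titres, so use buffered medium, a standard inoculum of about 10⁶ spores/mL, breathable seals and humidified shaking.
2. High production depends on several mutations. With five unlinked loci, only one in 32 progeny inherits them all, so 45 could easily miss the combination. If the good parent was heavily mutagenized, some of its alleles may reach fewer than half the viable progeny, possibly because linked rearrangements or harmful mutations kill spores.
3. The assay is compressing differences. Filter paper activity is nonlinear, so compare dilutions that release similar amounts of sugar, and subtract supernatant blanks for residual lactose.

Next, run the top eight progeny and both parents in triplicate, with both parents on every plate. Put the best three and the parents in flasks alongside, and measure biomass and secreted protein too.

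If the good parent drops to the level of your best progeny in wells, the screen misled you, and you should choose on flask results. If it stays well ahead in both formats, backcross your best two or three to it and screen 100 to 200 offspring. If you need a particular mating type or allele, type 50 or so unselected offspring first and size the screen from that fraction. Should the backcross prove infertile, intercross the best progeny. Keep that 60% strain either way, as it probably carries several useful alleles.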